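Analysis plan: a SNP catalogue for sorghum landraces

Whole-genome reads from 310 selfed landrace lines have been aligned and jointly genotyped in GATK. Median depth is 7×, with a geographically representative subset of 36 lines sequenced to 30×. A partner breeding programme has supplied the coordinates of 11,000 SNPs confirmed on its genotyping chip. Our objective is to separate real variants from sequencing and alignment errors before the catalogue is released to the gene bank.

Rationale. We will run variant quality score recalibration (VQSR) using only chip markers that pass hard filters in our callset. A confirmed SNP can lie where short reads perform badly. Used for training, it teaches the model that bad annotations are acceptable. Used as truth, it pulls down the cutoff, because the tranche must retain a fixed share of truth sites. Supplying the whole chip could therefore add many false variants to the catalogue.

Resource preparation. Chip positions will be selected from the raw joint VCF with annotations intact. Records meeting any of QD < 2, FS > 60, MQ < 40 or SOR > 3 will be discarded. We will plot each annotation to confirm that these thresholds suit our data and report how many markers remain.

Recalibration. The retained markers will serve as both training and truth, with a prior of 13, from Q = −10 log10(1 − p) at p = 0.95. VariantRecalibrator will receive the unfiltered callset and use DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. We will initially apply the 99.9% tranche.

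Validation. Because support for this procedure is narrow, we will also run hard filtering alone and VQSR with the whole chip. SNPs common to all three outputs will be excluded from the comparison. The deep lines will provide a benchmark of hard-filtered, fully called SNPs with a minor allele count of two or more and no more than 20% heterozygosity. Principal components and linkage disequilibrium decay will be computed for the benchmark and for each method's remaining SNPs.

Decision rule. If our clusters are less distinct or our decay is markedly faster than the benchmark's, we will test stricter tranches. Agreement will be reported as indirect support, since the benchmark itself depends on hard filters.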